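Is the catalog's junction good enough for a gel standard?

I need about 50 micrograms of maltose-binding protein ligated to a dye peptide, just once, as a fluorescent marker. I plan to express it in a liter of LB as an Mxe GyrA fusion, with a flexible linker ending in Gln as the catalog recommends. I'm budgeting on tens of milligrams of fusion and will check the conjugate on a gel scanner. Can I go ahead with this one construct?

Yes, because you will have far more protein than you need.

There is a situation in which I'd advise more work. With that intein, flexible junctions ending in Gln, Lys or Arg often lose about half of the fusion while it is still in E. coli. The observation comes from one protein and not every lab sees the same, so people paying for isotopes or needing every milligram should check several sites of their own, with Gly among them.

You want micrograms from cheap broth that supplies tens of milligrams. Even after losing half, discounting the intein's mass and allowing for a modest ligation yield, you would have many times your requirement. Screening junctions would cost more effort than the lost protein is worth.

Bind the fusion to chitin without thiols and wash, which also removes any fragment released early. Cleave with MESNA, ligate a portion to your peptide through its N-terminal cysteine, remove the free dye, and confirm the fluorescent band. Use the single Gln construct.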